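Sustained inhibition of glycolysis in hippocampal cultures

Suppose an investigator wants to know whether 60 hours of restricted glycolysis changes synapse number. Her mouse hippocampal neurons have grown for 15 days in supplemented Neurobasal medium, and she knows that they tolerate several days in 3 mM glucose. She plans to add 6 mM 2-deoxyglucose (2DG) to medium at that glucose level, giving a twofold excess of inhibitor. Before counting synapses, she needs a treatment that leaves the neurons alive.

Neither the ratio nor tolerance of glucose alone shows that this mixture is safe. With 2DG in twofold excess, death over two days increases as absolute glucose decreases. Thus 10 mM glucose with 20 mM 2DG can leave survival at control levels while a mixture containing far less inhibitor is harmful.

One untested explanation is that neurons need a minimum glucose flux. For competing sugars,

v = Vmax × G / (Km + G + Km × D/Ki),

where G and D are the glucose and 2DG concentrations, and Km and Ki their respective half-saturation constants. The ratio sets flux only if the lone Km is negligible, which is doubtful for transporters that half-saturate in the millimolar range. Small glucose reserves are also exhausted earlier.

The investigator should proceed in five stages.

1. Expose cultures to 10, 6, 3 and 1.5 mM glucose alone for 60 hours, to reveal any harm from low glucose itself.
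2. Test glucose/2DG at 10/20, 6/12, 3/6 and 1.5/3 mM. This is the decisive comparison. Match each mixture with a control containing the same glucose and mannitol instead of 2DG.
3. Score death as propidium iodide-positive nuclei over Hoechst-positive nuclei, comparing matched pairs across independent preparations.
4. Choose a mixture that adds no death and follow it beyond the planned exposure, for example to 96 hours. If it fails, raise glucose rather than diluting the pair.
5. Demonstrate inhibition in the chosen mixture, for instance by a reduced NADH/NAD+ ratio at about two hours. An effective dose need not be lethal.

The supporting evidence is sparse, so the direction of the trend is more dependable than any cutoff. Changes in density, medium volume, glia or alternative fuels call for a fresh titration. These doses are not established for acute treatment, slices, other cell types or animals.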